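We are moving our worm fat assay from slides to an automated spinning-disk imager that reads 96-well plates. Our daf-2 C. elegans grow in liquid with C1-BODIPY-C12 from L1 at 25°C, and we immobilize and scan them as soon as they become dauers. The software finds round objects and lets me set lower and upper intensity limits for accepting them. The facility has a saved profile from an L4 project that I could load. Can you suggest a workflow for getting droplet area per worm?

Build a new profile, paying most attention to the upper intensity limit. In L4s, the strongest signal from this dye comes from gut granules, so a ceiling can be sensible. In day 0 daf-2 dauers, the bright round objects are predominantly lipid droplets. The same ceiling would silently discard real droplets from every well.

1. Establish the timing in liquid. Day 0 is normally about 48 hours after the L1 shift, but confirm dauer morphology. Keep adding dye at L1, because feeding stops in dauer. Stagger plates so that all are scanned at the same age, as droplet size changes over time and peaks near 32 hours.

2. Run a pilot plate containing daf-2 and daf-2; glo-4, which lacks gut granules. Give both the same dye batch, exposure and laser power, and avoid saturating the camera.

3. Compare the raw images before applying any filter. A similar bright pattern in both strains means that granules add little. Loss of that pattern in the double mutant means that you were probably seeing granules and should use a fixed stain for the assay.

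4. Fix sibling wells and stain with BODIPY or Oil Red O, looking for the same pattern. For further support, CGI-58::GFP should outline objects labelled with the red version of the dye, and labelled bodies should rise into the triglyceride-rich layer of an ultracentrifuged lysate.

5. Once the pilot passes, disable the upper limit, set the lower one above background, and sum the accepted area within each worm. Inspect some overlays to make sure that the brightest spheres are retained.

6. Name the output "C1-BODIPY-C12-labelled lipid droplet area in live, dye-fed day 0 daf-2 dauers".

Support for this assignment is limited and qualitative, so say that most objects are droplets without attaching a percentage. Run another pilot before scanning older dauers, using starvation or pheromone, or substituting Nile Red.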